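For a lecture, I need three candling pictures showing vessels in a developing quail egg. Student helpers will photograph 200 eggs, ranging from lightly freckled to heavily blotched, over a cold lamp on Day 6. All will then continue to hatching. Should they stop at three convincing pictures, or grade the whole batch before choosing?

Overheating is no concern with a cold lamp. Searching for thin lines behind a patterned surface does invite misses, and those become errors when unseen is taken to mean absent. Blotches probably hide vessels, so your helpers may pass over many living embryos. In a viability survey that would exaggerate deaths, and the sharpness of the air-cell border, useful in ibis, would be worth testing.

Your choice, however, depends only on the positives. An overlooked embryo stays in the incubator and enters no mortality figure, and it cannot make a clear picture of another egg less valid.

Let them stop at three. Have them keep the first well-focused images with obvious branching vessels, and return each egg to its tray.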